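In yeast two-hybrid mapping, a prey cut neatly at domain boundaries can retain an element that suppresses its signal. In a LexA system with mouse paralemmin-1 as bait, mouse βII-spectrin residues 1–411, containing both calponin-homology (CH) domains, give no signal. Removing CH1 (169–411) gives a weak one, and also removing the first helix of CH2 (185–411) gives a strong one. A panel cut only between domains can therefore lead you to underrate or dismiss an interaction.

The helix's effect depends on the rest of the construct: 169–308 keeps it, lacks most of the first spectrin repeat and gives a partial signal. The helix possibly helps mask the binding site within the molecule. Alternatively, fusions containing it could be scarce or badly oriented, or the cut could expose a surface that native spectrin never offers.

For this pair, use 185–411. The shorter 231–349 works almost as well. The benefit is not established for other partners, proteins or GAL4 baits, but an extra construct is cheap, so include the equivalent cut in other CH-domain panels.

Domain-boundary preys remain right when they already give a strong, specific signal and you only need detection.

Test matched preys, with and without the helix, against both the bait and the empty bait vector, and blot for prey levels. Weak and strong interactors can look alike without 3-aminotriazole, so one way to rank them is to spot on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM.

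Discard a cut prey that grows with empty vector. If the intact prey is scarce, fix its expression before claiming inhibition. If both behave alike, keep the intact domain. If only the cut prey is strong and levels are similar, map with it and seek confirmation with intact protein. A negative there does not rule out binding, since the site may be masked or extraction may disrupt the complex. Test cellular function separately, because paralemmin-1 lacking exon 8 gives no yeast signal yet joins and remodels the neuronal spectrin lattice when overexpressed.

A random-fragment screen is one way to find where to cut: if many positives never extend past a certain residue, compare preys starting on either side of it. When designing CH-domain preys by hand, mark helices as well as domains, and put a prey that starts just after the first CH2 helix beside one that keeps CH2 whole.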